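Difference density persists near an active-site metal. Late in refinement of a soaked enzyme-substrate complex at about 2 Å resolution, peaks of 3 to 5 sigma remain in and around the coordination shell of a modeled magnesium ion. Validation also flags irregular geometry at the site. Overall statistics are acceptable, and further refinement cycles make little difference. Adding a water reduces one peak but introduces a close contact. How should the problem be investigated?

Start by testing whether the site really contains one fully occupied magnesium ion. After a soak, a mixture of metals or of bound states is the likeliest explanation, and a water that improves the map but clashes often belongs to an alternative state.

Remove that water, then omit the metal and its coordinated waters, refine briefly and inspect the map. Calculate an anomalous difference map too, reprocessing with Friedel pairs separate if necessary. Use these to work through the possibilities.

- Another metal may be present. Magnesium normally has six octahedral oxygen ligands near 2.1 Å, whereas calcium and sodium are nearer 2.4 Å. Positive density on the ion, an unusually low B factor or an anomalous peak suggests something heavier. Test candidates from the purification, growth and soak solutions. If this is a polymerase grown in concentrated calcium, try calcium and magnesium alternatives with occupancies summing to at most one, since calcium may still dominate the catalytic site after a long soak, even when the neighboring site has exchanged and product has formed.
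- The site may hold two states. Paired positive and negative peaks around a phosphate or side chain suggest incomplete binding or partial turnover. Model alternatives with grouped occupancies, giving each water the alternate location label of its own state so that mutually exclusive atoms do not repel.
- The restraints may be wrong. If waters move outward from omit peaks near 2.1 Å, check that the metal coordination is defined and actually appears in the refinement log. This is quick to fix, so do it before comparing models, and check the substrate dictionary as well.
- The ion may be partly occupied or really a water. Negative density and a B factor well above those of its ligands favor lower occupancy, while contacts near 2.8 Å without octahedral geometry favor water.

Change one thing at a time and judge by local density, B factors and CheckMyMetal, since R-free will barely respond. Loosen the distance restraints when testing identity, or the geometry will simply reflect your assumption.

If ambiguity remains, collect near 1.9 Å to reveal calcium, or repeat with a longer soak or with manganese. At 2 Å, a minor state may not be resolvable, so keep the simplest chemically sensible model and report the residual density.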